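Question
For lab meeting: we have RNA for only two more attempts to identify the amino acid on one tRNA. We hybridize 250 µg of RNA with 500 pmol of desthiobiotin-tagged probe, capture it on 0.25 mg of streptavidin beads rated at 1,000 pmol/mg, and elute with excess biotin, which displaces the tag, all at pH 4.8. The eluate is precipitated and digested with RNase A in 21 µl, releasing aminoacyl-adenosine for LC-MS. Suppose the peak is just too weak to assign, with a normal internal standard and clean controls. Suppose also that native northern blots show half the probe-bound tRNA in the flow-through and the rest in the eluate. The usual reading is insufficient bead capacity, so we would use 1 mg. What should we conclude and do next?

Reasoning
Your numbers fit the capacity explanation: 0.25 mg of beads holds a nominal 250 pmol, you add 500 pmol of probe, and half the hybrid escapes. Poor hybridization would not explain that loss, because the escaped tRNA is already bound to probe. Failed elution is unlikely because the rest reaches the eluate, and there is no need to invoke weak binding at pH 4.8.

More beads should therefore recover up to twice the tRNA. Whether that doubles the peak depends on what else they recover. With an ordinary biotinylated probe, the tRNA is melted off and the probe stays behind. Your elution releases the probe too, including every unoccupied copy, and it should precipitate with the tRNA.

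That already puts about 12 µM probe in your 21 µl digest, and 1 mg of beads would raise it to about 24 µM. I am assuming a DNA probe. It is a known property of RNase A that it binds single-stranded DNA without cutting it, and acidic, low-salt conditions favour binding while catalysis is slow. For that to matter, though, the digest would have to be short of enzyme activity. RNase A is normally used in generous excess in such digests, and releasing the aminoacyl-adenosine takes only one cut at the exposed CCA end. You already get a peak with probe present, and nothing you describe points to incomplete digestion. Better capture also leaves the ratio of probe to tRNA unchanged, so even simple competition would only trim the gain. The loss at capture, by contrast, is one you can see on the blot.

Could the larger bead bed itself interfere? You elute with excess biotin, which binds far more tightly than desthiobiotin and will fill the spare sites, and your northern shows that this release works. The beads are therefore gone before the enzyme is added. Because you precipitate the eluate, any extra elution volume also disappears, and the digest stays at 21 µl.

I would conclude that capture is limited by capacity and go ahead with 1 mg of beads, which gives a nominal 1,000 pmol of sites for your 500 pmol of probe. Keep the biotin in excess and leave the hybridization and digest as they are. Expect up to about twice the signal, which has a good chance of making a borderline peak assignable.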